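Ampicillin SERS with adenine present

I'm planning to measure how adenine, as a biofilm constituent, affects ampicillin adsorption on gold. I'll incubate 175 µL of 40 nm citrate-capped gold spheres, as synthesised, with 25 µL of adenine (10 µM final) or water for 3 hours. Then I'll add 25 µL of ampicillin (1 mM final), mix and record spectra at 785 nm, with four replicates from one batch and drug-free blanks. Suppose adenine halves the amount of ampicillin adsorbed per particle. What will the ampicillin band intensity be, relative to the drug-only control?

Band intensity depends on both the amount adsorbed and the enhancement each molecule experiences. Isolated 40 nm gold spheres resonate near 530 nm and enhance weakly at 785 nm, where almost all useful signal comes from junctions between aggregated particles. Halving coverage halves the signal only if aggregation is unchanged.

That condition is unlikely to hold. Adenine binds gold strongly, displaces citrate and reduces the charge that keeps the particles apart. For a typical as-synthesised colloid, a monolayer requires roughly a few micromolar adenine, so 10 µM for three hours is ample to cause aggregation. The water control stays dispersed until ampicillin arrives. Ampicillin may cause some aggregation itself, but it adds little ionic strength and has only moments to act. Junctions can raise enhancement by orders of magnitude, whereas a factor of two would cancel the lost coverage. Extensive settling could reduce the signal, although mixing should resuspend much of the material. Drug-free blanks reveal adenine's bands but cannot correct the enhancement.

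The ampicillin bands will therefore probably be stronger than in the control, despite the halved adsorption, by a factor that cannot be predicted. Extinction spectra should be compared for a red-shifted aggregate band. Adsorption is better measured on immobilised, pre-aggregated gold, whose junctions are the same in both conditions.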